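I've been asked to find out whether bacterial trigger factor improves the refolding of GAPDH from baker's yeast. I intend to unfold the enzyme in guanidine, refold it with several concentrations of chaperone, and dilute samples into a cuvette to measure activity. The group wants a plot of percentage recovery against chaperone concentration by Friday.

Rabbit GAPDH refolded with trigger factor gains activity only after a delay, and more chaperone means a longer delay. Its monomers are largely folded, but chaperone binding competes with tetramer formation, so the opening slope undercounts what can be recovered. I can't assume the yeast enzyme does this too. Its traces will have to tell me.

I'll run the highest concentration first. Half an hour to an hour is only my starting guess, and I'll continue if the trace is still steepening, watching that substrate loss and product buildup don't bend it over.

If the traces are straight from mixing, initial rates will do. If they curve upward, I'll divide the steepest sustained slope by that of an equal amount of native yeast enzyme.

That number could still drop at high chaperone. I'll therefore assay a lagging, low-chaperone sample with and without trigger factor topped up to my largest carryover, and do the same with native enzyme. If the final slopes hold, I'll plot recoverable activity. If they drop, I'll equalize carryover before making the plot.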